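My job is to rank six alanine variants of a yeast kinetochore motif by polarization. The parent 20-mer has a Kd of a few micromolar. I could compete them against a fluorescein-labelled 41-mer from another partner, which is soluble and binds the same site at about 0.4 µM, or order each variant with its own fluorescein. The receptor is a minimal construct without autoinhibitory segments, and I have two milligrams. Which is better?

A masked site would be the obvious fear, but this construct lacks the segments that could cover it.

What bothers me is stacking a label on top of a mutation. Each alters a molecule's interactions, and their joint effect can get blamed on the mutation alone. In budding yeast, an uninduced degradation tag kills cells that depend on an already weakened Dbf2 kinase, probably by removing the little activity they had to spare.

My variants would carry two changes as well. Labelling can make a soluble peptide insoluble, for reasons that aren't always clear, and weakened variants would hardly bind at affordable protein concentrations. Flat curves could make harmless substitutions look fatal.

So the dye belongs on the tighter 41-mer, and the peptides I care about stay unlabelled. I'll measure the tracer's Kd, then use about 0.45 µM receptor with 0.1 µM tracer. The parent, titrated to about 40 µM, will be my displacement control. I'll take weaker variants higher and rank them by fitting the full competitive equilibrium, since IC50 values overstate inhibition constants.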